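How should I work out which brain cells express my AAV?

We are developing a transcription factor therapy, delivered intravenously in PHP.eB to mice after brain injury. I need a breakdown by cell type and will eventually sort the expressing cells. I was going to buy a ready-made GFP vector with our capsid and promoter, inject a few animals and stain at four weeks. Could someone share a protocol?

Best answer: Run the pilot with your therapeutic construct in injured mice. That choice matters more than anything about the staining. PHP.eB gets into the brain through endothelial cells, and both injury and cargo can alter them. Stroke can take the endothelial share of reporter-labeled cells from a few percent to around half, while a cargo such as NeuroD1 can leave almost none visibly labeled. The catalog vector could mislead you by well over tenfold.

1. Use the dose, route and injection time intended for treatment. Add injured and healthy GFP-only groups to separate cargo effects from injury effects. If your factor might change cell identity, keep it in and add independent lineage tracing.
2. Harvest near days 3 and 7 as well as at four weeks, or you may miss passing expression in vessels and astrocytes.
3. Stain GFP and your factor with CD31 for endothelium, NeuN for neurons, GFAP for astrocytes, Iba1 for microglia and macrophages, and Olig2 for the oligodendrocyte lineage. Include the capsid receptor Ly6A, though its link to these shifts is only correlational.
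4. Score the lesion core, its border and the opposite hemisphere separately. Give densities with your percentages, since a smaller lesion changes what you sample.
5. For each vector, calculate mice per sorting pool as cells needed divided by the product of GFP-positive cells recovered per mouse and the target fraction. Verify recovery by cytometry. If green endothelium is rare, consider sorting on CD31 alone.
6. Test GFP-negative populations for cargo RNA and vector genomes, because counts cannot distinguish altered crossing from silencing, weak expression or cell loss. Avoid comparing total green pools between vectors, which mixes treatment effects with cell composition.

The evidence behind those rough sizes is narrow, so trust your own pilot. Delayed intracranial injection may show little difference between vectors, and Ly6A-dependent entry does not apply to primates.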